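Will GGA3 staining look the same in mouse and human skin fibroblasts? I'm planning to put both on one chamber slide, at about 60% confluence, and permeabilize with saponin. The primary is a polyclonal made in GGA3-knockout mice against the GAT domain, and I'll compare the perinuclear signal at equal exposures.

Best answer: You're using one probe for a conserved domain in two cell types that needn't express the same family members. When the intended protein dwindles, whatever else the probe recognizes accounts for more of the signal, so matching pictures can have different sources.

As it happens, GGA3 is easy to detect in human fibroblasts and barely detectable, if at all, in mouse dermal ones, which express GGA1 well. Both proteins sit at the trans-Golgi network. Your mouse cells could be dim, or they could show convincing GGA1 staining that you'd mistake for conserved GGA3 localization.

Making the serum in a knockout doesn't exclude this. Such sera can bind GGA1 on blots despite the host's own GGA1, although their behaviour in fixed cells is less certain. Blot both cultures beside mouse brain for every GGA, with purified standards. Then add GGA3-null and GGA1-null mouse fibroblasts to the slide. If staining survives in the first and disappears in the second, report it as GGA1.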